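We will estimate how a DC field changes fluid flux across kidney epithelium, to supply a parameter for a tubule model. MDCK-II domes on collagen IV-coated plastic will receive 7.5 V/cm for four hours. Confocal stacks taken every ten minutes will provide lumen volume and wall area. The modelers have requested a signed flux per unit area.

Untreated shrinkage will not be converted to flux, because leakage or collapse would look the same. These domes deflate while the monolayer migrates, yet inflate where PI3K inhibition stalls it. We will therefore preincubate with 25 µM LY294002 for 60 minutes at 37 °C and maintain that dose during perfusion. An analyst blind to volume will select domes in nearly stationary regions. From their mean fractional volume change, we will subtract that of drug-only controls. The modelers will receive this difference as a volume response under PI3K inhibition, in place of an untreated transport rate.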